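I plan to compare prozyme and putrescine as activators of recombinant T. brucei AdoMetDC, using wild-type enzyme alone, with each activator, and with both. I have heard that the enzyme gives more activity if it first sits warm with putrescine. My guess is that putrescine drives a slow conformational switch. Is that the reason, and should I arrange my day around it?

Do plan around it, although nobody has established the cause. Slow activation could explain it, but so could a rise in working enzyme, perhaps from leftover proenzyme maturing. What has been reported is that preincubation brings out full activity with putrescine and leaves the basal rate alone, so an immediate start could shortchange putrescine in your comparison. Expect putrescine to add very little to the wild-type prozyme complex regardless. Give both free enzyme and complex 2 h at 37°C, each with and without 4 mM putrescine, then start all four with substrate.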